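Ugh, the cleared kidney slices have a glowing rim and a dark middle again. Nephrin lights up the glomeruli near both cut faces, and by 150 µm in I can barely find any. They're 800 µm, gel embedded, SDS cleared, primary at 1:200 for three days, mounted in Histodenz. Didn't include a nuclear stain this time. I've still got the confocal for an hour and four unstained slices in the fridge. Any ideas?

It's probably antibody penetration. Three days is short for 800 µm, and nephrin is abundant enough that the outer glomeruli soak up the primary. If both faces look bright in one stack, optics are unlikely to be the cause.

Use your hour to check. Cut a stained slice across with a razor and image the fresh edge face on. A bright border around a dark core means the antibody never got in, whereas glomeruli throughout mean you're losing light. In that case, equilibrate overnight in fresh Histodenz at an index near 1.46, and clear longer if it stays cloudy. Also try tubular autofluorescence at 488 nm, since crisp tubules at depths where nephrin vanishes point to staining.

To see which antibody stalled, put fresh secondary on the cut piece overnight. If the exposed core lights up, the primary got there and the secondary was limiting.

Try just one spare slice next, halved to compare 1:50 and 1:100. Wash out the SDS for two days in PBS with 0.1% Triton, then rock in at least 1 mL of primary for seven days at 37 °C with azide, refreshing midway. Give the secondary five to seven days and add DAPI. If the core stays dark, go to 300 µm slices, which still contain plenty of whole glomeruli.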